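Millions of small RNA reads from pooled leaves can yield almost no trace of a virus that most of those plants carry. The method needs the host to dice viral RNA, which persistently infected plants may do only weakly.

An amino-acid-activating enzyme can be equally invisible to isotope exchange, probably because that assay needs a backward reaction that it scarcely performs. In both cases, presence alone cannot produce the signal.

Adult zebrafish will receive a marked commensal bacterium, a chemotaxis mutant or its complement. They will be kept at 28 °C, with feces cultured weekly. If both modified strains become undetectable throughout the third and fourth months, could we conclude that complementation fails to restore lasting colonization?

This signal also needs more than presence, so its absence may hide positives. Release into feces takes the place of dicing or reversal, and a successful rescue could be recorded as a failure.

Only a lack of detectable shedding would be established. Mouse enterobacteria can persist internally through months of negative feces, with a complemented strain at wild-type levels, for reasons still unknown. Whether fish bacteria behave similarly needs checking. At four months, collect final feces and euthanize all fish, including the negative ones. Divide each intestine into anterior, middle and posterior portions, plate these separately on selective medium, and judge rescue against wild-type counts in the same portion.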